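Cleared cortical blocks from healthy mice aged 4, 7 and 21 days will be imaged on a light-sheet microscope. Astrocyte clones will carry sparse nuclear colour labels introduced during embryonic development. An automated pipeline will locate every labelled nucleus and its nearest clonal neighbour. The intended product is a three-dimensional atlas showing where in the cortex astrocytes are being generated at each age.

Add an EdU channel before any brains are collected, and build the atlas from that signal. Administer EdU 24 hours before fixation, verify that detection reaches the centre of each block, and map 100 × EdU-positive labelled astrocytes / all labelled astrocytes by depth and mouse.

A map based on neighbour distance would show widespread production even at three weeks, when little remains. At each of these ages, expect about a fifth of labelled cells to sit tightly beside a sister. Dispersal wanes along with division, and many pairs seem to settle where they are. Imaging intact volumes recovers partners lost by sectioning, but cannot reveal how long they have been together.

Place these doublets in a separate atlas layer describing arrangement, defined by a centre-to-centre distance below one mean nuclear diameter. Remeasure the usual 6 µm value, because clearing can change tissue dimensions.

Persistence has been inferred without live tracking, so overlay the two maps as a check. Doublets should span the cortical thickness, with early EdU-positive pairs concentrated superficially.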